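Dear student,

A tendon researcher would naturally assume that fibrils showing greater percentage stretch end up longer. Yet methylglyoxal treatment shortens collagen's starting repeat distance, so treated fibrils can score far higher while finishing at the same spacing as controls. Comparing the starting values reveals it.

Yeast geneticists likewise measure DNA binding as cutting by a protein-tethered enzyme relative to an untethered one. A mutation that boosts the untethered enzyme makes intact binding appear diminished, and they need another reference. In each case the experiment has moved its own baseline.

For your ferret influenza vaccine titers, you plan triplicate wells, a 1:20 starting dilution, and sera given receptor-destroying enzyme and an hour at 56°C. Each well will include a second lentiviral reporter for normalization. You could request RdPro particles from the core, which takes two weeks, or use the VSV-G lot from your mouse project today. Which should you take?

Either standard will share the treatment whose effect you want, and if it moves, you'll attribute that movement to the target. Serum is your methylglyoxal or mutation, and the second reporter your baseline. Losing half of it would double apparent target infectivity and make good sera look mediocre.

The analogies can't select an envelope. That takes a particular fact: ferret sera can neutralize VSV-G nonspecifically, even after enzyme and heat, by a mechanism still unidentified. Success with mice, where either envelope works, doesn't transfer.

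Request RdPro and, since its record is short, verify it. Run several immune and pre-immune sera over the full range with your cells and backbone. Calculate 100 × (signal with serum − background)/(signal without serum − background), and proceed if it stays near 100%, without a dose trend, even at 1:20.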